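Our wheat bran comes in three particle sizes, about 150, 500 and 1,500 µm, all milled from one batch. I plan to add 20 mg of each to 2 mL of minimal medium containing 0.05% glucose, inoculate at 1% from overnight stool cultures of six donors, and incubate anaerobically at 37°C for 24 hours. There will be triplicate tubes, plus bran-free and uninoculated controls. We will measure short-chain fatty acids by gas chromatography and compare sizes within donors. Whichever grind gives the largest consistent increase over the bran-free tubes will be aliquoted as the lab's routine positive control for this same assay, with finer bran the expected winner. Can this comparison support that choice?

I need to know whether this will find a grind that reliably gives a strong signal in this assay. First, could the glucose swamp it? At 0.05%, glucose is about 2.8 mM, which should yield roughly 5 mM of acids. Bran is at 10 g/L, so fermenting even a fifth of it would give something like 20 mM. That leaves room, and the bran-free tubes account for both glucose and inoculum carryover. The uninoculated controls cover acids arising from the bran itself or its resident microbes.

Next I wonder about the inoculum. Expecting fine bran to win assumes that organisms able to attack the particles are present, and overnight culture may favour fast sugar users over fibre degraders. The response could then reflect mostly accessible starch and soluble material. Size fractions from one batch can also differ in composition. Both would matter for a claim about surface area or fermentation in the colon, but the winner will be used with this same inoculum preparation, medium and timing. It only has to work under the conditions being tested.

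Acidification could cap production and flatten the ranking. Again, that would be the assay's real behaviour, and grinds tied well above background would each serve as a positive control.

What about weighing only 20 mg of coarse bran? That may be just tens of flakes, so tubes could vary more. The triplicates sample exactly that variation, and the consistency requirement counts it against the grind. Comparing within six donors keeps donor differences out of the ranking, and picking the wrong one of two near equals would cost little.

None of these undermines the choice, even if the finest bran loses. I would run the comparison as planned and aliquot the grind with the largest consistent increase.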